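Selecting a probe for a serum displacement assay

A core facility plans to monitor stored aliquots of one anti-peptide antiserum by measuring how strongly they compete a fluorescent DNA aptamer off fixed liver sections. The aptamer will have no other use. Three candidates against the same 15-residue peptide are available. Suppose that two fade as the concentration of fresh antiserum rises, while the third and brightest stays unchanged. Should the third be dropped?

A hurried report might label the third candidate nonspecific, which these readings would not establish. Polyclonal antibodies can leave an aptamer's site uncovered on a short peptide, and a true binder is known to escape blocking in the case of PTEN in fixed mouse cerebellum. When the aim is to locate a protein, such a candidate is worth keeping for tests on antibody-captured peptide, followed by competition, pull-down and ideally knockout tissue.

This facility's measurement, however, is displacement by this particular antiserum. A probe that the serum cannot displace gives the same reading for a good aliquot as for a spoiled one. It is unsuitable whatever it binds, and further binding tests would not alter the choice.

Proceed with the two responsive candidates. Titrate fresh antiserum on adjacent sections at a fixed aptamer concentration, include matching dilutions of pre-immune serum, and hold imaging settings constant. Choose the probe with the widest reproducible fall in signal that is specific to immune serum. Record the third as not displaced by this antiserum, and drop it.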